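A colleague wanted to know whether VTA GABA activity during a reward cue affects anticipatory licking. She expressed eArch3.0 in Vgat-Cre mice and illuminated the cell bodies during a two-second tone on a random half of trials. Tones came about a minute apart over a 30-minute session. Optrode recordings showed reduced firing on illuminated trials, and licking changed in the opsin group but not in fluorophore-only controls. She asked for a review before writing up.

Most people would reach for Arch and compare illuminated with unilluminated trials, as she did. That is the right approach here.

The choice becomes doubtful when these neurons must stay inhibited under continuous light for minutes. Suppression by eArch3.0 can then wane within the first minute, inviting a false negative, whereas eNpHR3.0 at about 10 mW can last half an hour. That difference has limited support and varies among labs, so anyone relying on it should record through a full exposure.

Her session lasts half an hour, but each exposure lasts two seconds and is followed by a long dark interval. She never asks the pump for sustained inhibition and has no reason to replace it. She can finish with the ordinary steps.

1. Confirm by histology that expression and fiber tips are in the VTA, and check that the virus had at least four weeks to express.

2. Verify that controls received the same wavelength, power and pulse schedule, since light can warm tissue or serve as a visible cue.

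3. Identify responsive units by shuffling light-on and light-off bins. Accept those whose firing decrease exceeds 95% of the shuffled differences.

4. Calculate remaining activity as 100 × firing during illuminated tones / firing during unilluminated tones. Using the same task window keeps the cue response from being mistaken for an effect of light.

5. Calculate each mouse's difference in licking between the two trial types, and compare those differences between the opsin and control groups.

6. Inspect firing just after light offset for rebound if licking in that period is also to be analyzed.

If these routine checks are satisfactory, she can report that briefly reducing VTA GABA firing during the cue alters anticipatory licking.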